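DAPT is meant to reveal how much of a cell's response depends on Notch signalling. According to today's reading, it can also blunt the calcium influx that the channel activator Yoda1 triggers in endothelial cells. How is unknown, but a partly lost response need not implicate Notch at all.

I also read about using peroxide to join two cysteines engineered into an ion channel. Current can fall even with only one of them present, possibly through irreversible oxidation, so the bond seems to do more than it does. The chemistry differs, but both reagents reach the readout by an unintended path.

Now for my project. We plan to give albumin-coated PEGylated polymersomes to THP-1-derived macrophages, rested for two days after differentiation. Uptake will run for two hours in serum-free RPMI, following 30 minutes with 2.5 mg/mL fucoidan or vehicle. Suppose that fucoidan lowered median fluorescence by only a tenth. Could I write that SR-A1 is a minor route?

I'd be converting a reagent's net effect into its target's share, just as in those cases. Receptor blockade is my intended action, like Notch inhibition or the cysteine bond. For the unintended one I have a candidate: saturating fucoidan increases uptake of protein-free polymersomes in serum-free RAW 264.7 cells, regardless of surface chemistry. It has no known explanation, and THP-1 cells may differ. But whereas DAPT and peroxide inflate an effect, this would deflate mine, and that tenth might be the remnant of a substantial blockade.

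I couldn't call the route minor without knowing what fucoidan does to bare particles in my cells. I'll include them with and without it, on washed cells, much as one includes single-cysteine controls. After background subtraction, I'll test the coating-by-fucoidan interaction on log fluorescence. Dividing the coated treatment ratio by the bare one gives a summary, but assumes equal enhancement, so any claim about SR-A1's share will wait for a knockdown.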